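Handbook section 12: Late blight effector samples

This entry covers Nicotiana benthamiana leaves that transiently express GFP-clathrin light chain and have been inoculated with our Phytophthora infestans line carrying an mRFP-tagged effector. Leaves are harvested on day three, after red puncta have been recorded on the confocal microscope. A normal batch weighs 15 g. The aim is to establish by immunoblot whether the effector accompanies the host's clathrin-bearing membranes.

Plant clathrin persists on early endosomes, so this bait also marks large, readily pelleted compartments.

1. Homogenize without detergent to preserve membranes, and remove debris.
2. Immunopurify from the 30,000 × g pellet with anti-GFP beads, because most recoverable effector is expected there.
3. Pellet the supernatant at 100,000 × g and capture separately, because the preference is only qualitatively established.
4. Compare eluates from equal tissue for total effector and effector per bait. Crude pellets can mislead, since both may contain both proteins.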